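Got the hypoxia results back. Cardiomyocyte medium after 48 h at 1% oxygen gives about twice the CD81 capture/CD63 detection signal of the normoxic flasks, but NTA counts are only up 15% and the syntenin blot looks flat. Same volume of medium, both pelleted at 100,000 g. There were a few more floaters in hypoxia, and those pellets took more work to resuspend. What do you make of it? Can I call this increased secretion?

Not yet. My best bet is aggregation, promoted by pelleting with debris and DNA from dying cells. Clumps can join CD81 and CD63 from separate vesicles, boosting signal while lowering NTA counts. More CD63 per vesicle is also plausible, and 15% is within typical NTA variation.

- Start by assaying unpelleted medium cleared at 2,000 g for 10 minutes and 10,000 g for 30 minutes. If the difference disappears, suspect pelleting or debris and switch to SEC.
- Resuspend a normoxic pellet equally hard and see if its signal rises. Tween-20 or brief sonication can inflate readings, probably by creating more fragments carrying both markers. Pipetting alone may not.
- Check your existing NTA traces for a shift toward larger particles.
- If the difference persists, blot CD63 and CD81 at equal particle loading, adding calnexin for debris.

To claim increased secretion, show particles and syntenin rising per viable cell across three independent cultures. Try 24 hours if LDH release confirms more death.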